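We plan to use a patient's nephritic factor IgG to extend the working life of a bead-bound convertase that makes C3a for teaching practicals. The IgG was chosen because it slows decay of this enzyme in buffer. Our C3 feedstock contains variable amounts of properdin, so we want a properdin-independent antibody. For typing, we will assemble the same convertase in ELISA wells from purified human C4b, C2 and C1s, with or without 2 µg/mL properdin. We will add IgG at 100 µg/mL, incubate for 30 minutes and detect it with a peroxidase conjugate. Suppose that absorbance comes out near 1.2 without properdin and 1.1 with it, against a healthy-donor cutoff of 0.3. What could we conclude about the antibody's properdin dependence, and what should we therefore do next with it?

The first thing to settle is which enzyme you have. C1s cleaves C2 bound to C4b to give the classical pathway convertase, C4b2a, so an antibody that stabilizes it is a C4 nephritic factor. The familiar division into properdin-dependent and properdin-independent factors concerns the alternative pathway convertase, C3bBb, which properdin binds and stabilizes. Your wells contain no C3b or factor B, so similar signals are what you would expect.

Both readings are well above the cutoff, at 1.2/0.3 = 4 times and 1.1/0.3 = about 3.7 times. The difference of 1.2 − 1.1 = 0.1 cannot be interpreted without replicates.

Could contaminating properdin be supporting binding in the wells meant to lack it? The components are purified, and even a trace carried in with the IgG would have no established role in holding this enzyme together. Could 100 µg/mL IgG be saturating the assay and hiding a preference? It could hide a small one, but there is little mechanistic reason to expect any.

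Could the signal reflect binding to C4b alone, without stabilization? The ELISA cannot exclude that by itself, but you already know that this IgG slows decay of the enzyme in buffer, which is the property you need.

The feedstock deserves a last look, because cleaving C3 will deposit some C3b on the beads, and properdin could associate with that. Building an alternative convertase there would also require factors B and D, however, and nothing you describe supplies them. Variable properdin alone should therefore have little effect on C3a production. The result says nothing about any antibodies to C3bBb that the patient might also have, but your beads do not rely on that enzyme.

You can conclude that the IgG binds your convertase preparation without needing properdin, as expected for a C4 nephritic factor. Go ahead and use it on the beads, with no further properdin typing or depletion. I am confident that properdin variation will not govern its action, and I expect a longer working life, although these absorbances cannot tell you how much longer.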